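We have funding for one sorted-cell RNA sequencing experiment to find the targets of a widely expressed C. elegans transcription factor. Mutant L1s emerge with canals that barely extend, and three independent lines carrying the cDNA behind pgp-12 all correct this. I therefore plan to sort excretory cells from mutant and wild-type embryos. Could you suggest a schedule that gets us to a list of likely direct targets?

Schedule a check of the site of action before booking the sorter. If the factor works in a neighboring tissue, your list would contain only indirect responses. Canals start extending in embryos, where pgp-12 reporters, and also glt-3 reporters, label additional tissues. All three lines could therefore rescue from elsewhere, although how likely that is remains unknown.

Begin by imaging your promoter fragment's reporter in whole embryos throughout canal formation. If expression is broader than expected, redo the rescue with the 785 bp upstream of the T28H11.8 start codon, verifying its pattern too. Success justifies your sort. Failure is inconclusive, because this driver becomes detectable only at threefold and may start too late.

In that case, use mosaic analysis, or tag the factor with ZF1 and express ZIF-1 from a validated driver. Include driver-only and tag-only controls. Endogenous ZIF-1 removes tagged proteins from early somatic cells, so use zif-1(gk117) if the factor is needed then.

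Once the location is supported, sort stage-matched embryos in independent replicates and sequence.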